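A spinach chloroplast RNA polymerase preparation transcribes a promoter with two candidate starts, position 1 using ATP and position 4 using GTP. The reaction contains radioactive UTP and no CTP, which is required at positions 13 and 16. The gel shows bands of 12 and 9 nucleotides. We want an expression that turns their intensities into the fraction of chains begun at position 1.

A chain begun at s and halted before p has length p − s. Most halt before 13, but stray CTP or misincorporation can carry some onward. Since 16 − 4 = 13 − 1, both starts can supply 12-mers. Crediting them all to position 1 therefore gives only an upper bound.

Separating the contributions requires a mark of origin. Only the first nucleotide retains its γ phosphate, so [γ-32P]GTP marks chains from position 4. Use it as the sole label, without phosphatase, alongside an inactive-polymerase control for kinase activity. Its long-to-short signal ratio, r, counts escaped chains per halted chain.

Now take the UTP-labeled reaction, run under identical conditions. Dividing the 9-mer signal by its number of labeled phosphates gives S. Escaped chains number rS, so downstream chains total D = S(1 + r).

If escaped and upstream 12-mers carry n and m labeled phosphates, their combined signal is L = rSn + Um. Hence U = (L − rSn)/m. The desired fraction is U/(U + D), assuming similar turnover and negligible escape past 16.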